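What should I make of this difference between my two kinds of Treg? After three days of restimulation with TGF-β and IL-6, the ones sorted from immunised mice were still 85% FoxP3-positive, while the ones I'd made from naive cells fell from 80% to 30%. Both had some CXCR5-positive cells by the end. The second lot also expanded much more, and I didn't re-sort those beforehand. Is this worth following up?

It is worth one controlled repeat, but the difference itself is expected. Tregs taken from mice mostly have a demethylated Foxp3 CNS2 region (the TSDR), which stabilises expression. TGF-β-induced Tregs don't, and readily lose FoxP3 in IL-6. However, your experiment can't yet separate that loss from outgrowth.

There are three explanations, which may all contribute:

1. The induced cells lost FoxP3. This is my best bet, and since TGF-β plus IL-6 is a Th17 condition, some may now express RORγt and IL-17.
2. The FoxP3-negative 20% took over. They would need only about three extra divisions to turn 80% into 30%, which is possible in three days and fits the greater expansion.
3. The FoxP3-positive cells survived poorly, particularly if you added no IL-2.

Start by calculating absolute FoxP3-positive numbers, if you have counts. A fall points to loss of expression or death, whereas steady or rising numbers suggest dilution, without excluding conversion.

For the repeat, I'd do the following:

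1. Sort both populations to over 98% purity using a FoxP3 reporter. CD25 is a poor substitute here because activated conventional cells express it too.
2. Label with CellTrace Violet and restimulate equal numbers with 100 U/ml IL-2 alone, TGF-β alone, TGF-β plus IL-6, or all three, using at least three mice. Include anti-IFN-γ and anti-IL-4 throughout.
3. Spike some induced Treg wells with 20% congenically marked FoxP3-negative cells from a parallel induction. This measures outgrowth directly, and also helps if you lack a reporter.
4. Measure counts, viability, FoxP3, RORγt, CXCR5, PD-1 and Bcl6 daily.

I wouldn't read much into CXCR5 yet. Activation can induce it transiently, and the immunised mice may have supplied existing Tfr cells, so sort CXCR5-negative starting cells and check whether it appears on FoxP3-positive ones. In induced cultures given IL-6, expect it mostly on FoxP3-negative cells. If you want double-positives from induced Tregs, the wells with TGF-β as the only cytokine are your best bet, since it can induce CXCR5 itself while supporting FoxP3. Added IL-2 suppresses CXCR5.

If purified induced cells simply lose FoxP3, you have confirmed known biology and should omit IL-6, or use ex vivo Tregs when stability matters. If either population gains CXCR5 and Bcl6 while keeping FoxP3, I'd pursue that.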